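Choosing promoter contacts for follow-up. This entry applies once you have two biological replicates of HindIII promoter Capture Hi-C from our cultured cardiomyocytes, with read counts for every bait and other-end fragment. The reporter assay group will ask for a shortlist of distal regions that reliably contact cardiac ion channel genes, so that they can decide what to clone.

Shortlist contacts that recur near each other in both replicates, even on different fragments.

1. Remove trans contacts, which are too sparse, and bait-to-bait contacts, which create artificial peaks.
2. Call each replicate with ChiCMaxima and CHiCAGO, because each finds plausible loops the other misses.
3. Measure each call's distance to the nearest same-bait call in the other replicate. Choose a tolerance from that distribution, starting at 20 kb. Sparse sampling shifts peaks, so demanding identical fragments discards good candidates.
4. Record exact and tolerant agreement with denominators. Labs report mixed results, so check the gain yourself and overlay normalized, smoothed bait profiles.
5. Avoid choosing a caller by agreement alone. Exact rates run from under 10% for ChiCMaxima to about half for GOTHiC, whose calls can nevertheless overlap active chromatin least.
6. Keep ChiCMaxima calls supported within the tolerance in both replicates, and consult a joint CHiCAGO run for each gene.
7. Narrow each region with chromatin data before cloning, because 20 kb cannot pinpoint an enhancer.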